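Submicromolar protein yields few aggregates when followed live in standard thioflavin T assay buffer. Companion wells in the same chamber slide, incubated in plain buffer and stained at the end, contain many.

I'd first suspect that the ThT suppresses aggregation, possibly by binding the assembling protein. Stain the live wells to the same final ThT concentration as their companions, count unimaged areas too, then work through these causes.

1. If counts stay low throughout, suspect the dye or buffer. Standard recipes contain 10 to 25 µM ThT, a large excess here, and may differ in pH or salt. Use your plain buffer with about 1 µM ThT, averaging frames if the signal is weak.
2. If only imaged areas are sparse, suspect photodamage. Lower the power and image less often.
3. If counts recover, background or bleaching was hiding aggregates. Use confocal sectioning and gentler illumination.

Dye tolerance depends on the protein, so next compare 0, 0.5, 1 and 20 µM ThT in plain buffer, both imaged and dark, bringing all to the same dye concentration afterwards. Keep the lowest that shows aggregates live and matches the wells grown without dye. If even low ThT interferes, build the time course from separate wells stained at each time.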